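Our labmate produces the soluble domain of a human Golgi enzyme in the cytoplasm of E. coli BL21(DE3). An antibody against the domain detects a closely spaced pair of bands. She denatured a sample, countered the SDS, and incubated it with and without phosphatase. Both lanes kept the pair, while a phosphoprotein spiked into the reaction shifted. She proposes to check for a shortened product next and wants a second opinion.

Send the purified protein for intact mass measurement and compare the masses with those predicted for full-length and shortened products. That directly tests her proposal, which is the sensible next step.

An unchanged phosphatase lane deserves more suspicion when the protein bears N-glycans. In that case a doublet may merge only when PNGase F and phosphatase are both used, and a responsive control does not settle the matter. The human Golgi origin of this enzyme might bring that concern to mind. However, her material was made in BL21(DE3), which does not N-glycosylate proteins. PNGase F would have nothing to remove, so a combined digest would simply repeat the test she has done.

Her mock lane and internal control support the usual interpretation. She can record that the doublet was insensitive to phosphatase under these conditions, without claiming that the protein contains no phosphate at all. If the smaller species lacks a terminal segment, she should locate the new end and consider proteolysis or an internal translation start.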